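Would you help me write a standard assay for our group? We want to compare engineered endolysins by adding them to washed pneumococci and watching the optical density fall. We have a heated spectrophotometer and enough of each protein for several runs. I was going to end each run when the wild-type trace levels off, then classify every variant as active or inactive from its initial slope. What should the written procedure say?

Change the stopping rule first. It should say that any variant still flat when wild type finishes stays under observation. A slowed endolysin can have almost no initial slope and still clear the suspension later. This happens with Pal mutants lacking non-catalytic cysteines, which lag an hour or more on pneumococci without reductant and then lyse them rapidly. Three hours covers those mutants, though that timing isn't established for other enzymes or substitutions.

To test your own cutoff, follow one apparently inactive variant for three hours beside enzyme-free cells, using your normal dose and buffer. If it drops well below the control late in the run, your short assay misses activity.

For every comparison, specify equal enzyme concentrations, one buffer and a continuous enzyme-free control, as untreated cells lose turbidity too. Record through the drop, correct for control decay and inspect the raw traces. Fit a Boltzmann sigmoid and report lag and maximal rate as two results.

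Finally, remove the "inactive" category. Have people write "no lysis," followed by the time and dose tested.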